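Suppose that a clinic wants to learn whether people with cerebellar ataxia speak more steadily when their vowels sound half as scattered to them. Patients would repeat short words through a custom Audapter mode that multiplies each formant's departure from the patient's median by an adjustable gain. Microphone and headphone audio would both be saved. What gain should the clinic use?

First measure each patient's heard-to-produced ratio from recordings at gain 0. A trial's mid-vowel deviation is D = sqrt(c1² + c2²), with each formant expressed as c = 1200 × log2(F / median). Ideal scaling would make R = mean heard D / mean produced D approximately equal the gain. Processing errors may add scatter, however, and this mode leaves about half the deviation at gain 0, despite magnifying accurately on average. If the patients' pilot also gives about 0.5, try a gain near 0 first and confirm R there.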